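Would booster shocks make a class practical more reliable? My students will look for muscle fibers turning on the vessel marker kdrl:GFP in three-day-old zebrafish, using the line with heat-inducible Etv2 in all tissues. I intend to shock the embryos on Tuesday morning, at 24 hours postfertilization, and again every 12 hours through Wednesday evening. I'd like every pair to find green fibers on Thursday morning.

Those boosters would leave your students with no green fibers to find. Your timetable adds up to four inductions, and in this line that removes the muscle response by 72 hours, whereas a single induction leaves reporter-positive fibers. The class would also see fainter native vessels and swelling around the heart. Just why the fibers' response is lost has yet to be pinned down.

On Tuesday, warm the 24-hour embryos to 38.5°C for 30 minutes, then keep them at 28.5°C until class. Be punctual, since muscle is already becoming less responsive and stops responding after about 30 hours. Keep inhibitors of the growth factor VEGF out of these dishes, because converting cells rely on its signal to survive and mature.

Tell the students that only some fibers will turn green, and that some green cells will have lost their long muscle shape. Native vessel sprouts show damage even after one pulse. To give each pair better odds, hand out more embryos, all shocked once on Tuesday morning.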